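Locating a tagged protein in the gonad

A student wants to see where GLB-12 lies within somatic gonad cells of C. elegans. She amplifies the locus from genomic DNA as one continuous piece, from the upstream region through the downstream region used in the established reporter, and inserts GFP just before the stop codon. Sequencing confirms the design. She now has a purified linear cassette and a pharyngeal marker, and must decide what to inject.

She should inject the cassette and marker as usual. The glb-12 flanks fail to drive somatic gonad expression when the native introns are missing, as happens when a cDNA or sensor replaces the gene. Synthetic introns do not substitute, so such designs need the native ones co-injected as short PCR fragments at 2–6 ng/µL each. Her cassette, however, was copied whole from genomic DNA and already contains every native intron. Extra fragments are unnecessary. She can establish several lines and examine localization in animals that express GFP in the somatic gonad.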